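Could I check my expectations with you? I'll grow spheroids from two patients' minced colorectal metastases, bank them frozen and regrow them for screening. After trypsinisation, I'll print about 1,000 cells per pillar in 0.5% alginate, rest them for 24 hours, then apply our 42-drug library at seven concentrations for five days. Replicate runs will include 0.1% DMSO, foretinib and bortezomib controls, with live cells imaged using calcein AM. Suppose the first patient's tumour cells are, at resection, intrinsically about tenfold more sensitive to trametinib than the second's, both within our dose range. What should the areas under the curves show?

My first question is whether a difference present at resection will survive banking. Freezing kills some cells and could favour particular clones, but to erase a tenfold gap it would have to select strongly for trametinib response. Freezing injury depends mainly on ice, osmotic stress and cryoprotectant penetration, whereas intrinsic MEK dependence largely reflects heritable features of the tumour. Since the spheroids are regrown before screening, I'd expect transient stress to have passed and any lasting shift to be much smaller than tenfold.

I also wonder about growth rate. Trametinib is often mainly cytostatic, and arrested cells still stain with calcein, so a culture that barely divides in alginate could look falsely resistant. To hide this gap, though, the first patient's cells would have to grow considerably more slowly than the second's. Five days should allow roughly two or more doublings in well-recovered cultures, and nothing here suggests such an imbalance. Growth on the DMSO pillars would reveal it.

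So I expect the first patient's cells to give a clearly smaller area under the trametinib viability curve, with the curve shifted roughly tenfold towards lower concentrations. The areas themselves won't differ tenfold. As a rough illustration, if your doses span three to four log units and both curves fall by about 80%, a one-log shift gives a difference of about 0.2 to 0.27 in area normalised from zero to one. If you plot inhibition instead, the first patient's area will be the larger.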